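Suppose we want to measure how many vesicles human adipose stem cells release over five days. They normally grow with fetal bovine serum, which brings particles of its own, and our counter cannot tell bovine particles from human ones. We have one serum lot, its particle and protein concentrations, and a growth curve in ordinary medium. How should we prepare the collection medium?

The final count is roughly B + qA, where B is background, q is net release per cell per day, and A is the area under the curve of cell number against time. Depletion lowers B, but A depends on serum growth factors, so removing those also shrinks the signal.

A 100 kDa membrane removes nearly all particles along with close to nine tenths of the protein. A can therefore fall, even at 10% serum, while viability stays normal.

We thus want adequate depletion with a high ratio of percent particles removed to percent protein lost. Ultrafiltration scores about one. Polyethylene glycol (PEG) precipitation clears similar numbers while sparing about half the protein, and scores about two.

Adding volume v of sterile 50% w/v PEG 6000 to serum volume V gives percentage c = 50v/(V + v), so v = Vc/(50 − c). Reaching 10% in 60 mL of serum takes 15 mL. Incubate overnight at 4°C, centrifuge for 30 minutes at 1,500 × g, sterile-filter the supernatant and supply it at 5%.

Measure B in identically processed cell-free medium and subtract it. Because the recipe has had little independent testing, verify A against untreated serum.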